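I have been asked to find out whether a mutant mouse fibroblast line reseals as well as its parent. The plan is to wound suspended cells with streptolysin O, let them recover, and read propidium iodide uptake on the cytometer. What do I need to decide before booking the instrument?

A cell can take up extra dye without reaching the bright peak. If I gate at the dip, a dim population that has crept right will still count as repaired. One gentle dose could also hide a difference, so I need three or four, plus untreated cells.

Other labs' findings are mixed, so I'll check my own overlays and score each file at both the dip and the untreated cells' upper edge. If shifted cells are slipping through, I'll try the edge gate first, and keep it if it reproducibly reveals a missed difference.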